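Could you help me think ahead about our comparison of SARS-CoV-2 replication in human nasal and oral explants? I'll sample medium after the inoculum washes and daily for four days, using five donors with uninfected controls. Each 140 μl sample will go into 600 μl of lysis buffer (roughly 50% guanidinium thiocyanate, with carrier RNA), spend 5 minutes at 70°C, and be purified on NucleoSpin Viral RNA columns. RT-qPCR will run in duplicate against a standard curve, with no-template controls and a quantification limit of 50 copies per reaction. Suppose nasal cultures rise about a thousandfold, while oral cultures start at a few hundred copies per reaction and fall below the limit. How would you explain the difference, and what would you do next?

Your oral samples sit near the quantification limit, so it is worth asking whether the 70°C step could be losing RNA. After mixing, you still have roughly 40% guanidinium thiocyanate, which disables RNases, and carrier RNA protects recovery at low copy numbers. Five minutes at that temperature is a routine lysis condition and causes little cleavage within a short qPCR target. Any proportional loss would also affect every time point in both tissues. To turn real growth into a decline, it would have to worsen greatly in the later oral samples alone. Your detection of a few hundred copies at baseline shows that low inputs survive the procedure.

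A more relevant possibility is that the oral explants deteriorate in culture, since dying tissue would also give a falling curve. Four days is a modest period for mucosal explants, and they would have to fail early in all five donors to hide a rise like the nasal one. That is unlikely, although uninfected controls only address it if you examine their condition.

The likeliest explanation is that the nasal tissue supports productive replication, while the oral tissue supports little or none under these conditions. The initial oral signal is residual inoculum, which declines through decay and medium replacement. Ciliated nasal cells offer accessible ACE2 and TMPRSS2, whereas stratified oral epithelium probably offers fewer accessible susceptible cells, although your curves don't establish that mechanism.

I would keep the extraction as it is and report the late oral values as below quantification. Next, confirm infectious output by plaque assay or TCID50 on unlysed medium, and check explant viability and histology at day four. Staining both tissues for nucleocapsid, ACE2 and TMPRSS2, with subgenomic RNA measured in the tissue, would help distinguish failed entry from abortive or rare focal infection. Keep the conclusion specific to the oral site sampled, since salivary glands may behave differently.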